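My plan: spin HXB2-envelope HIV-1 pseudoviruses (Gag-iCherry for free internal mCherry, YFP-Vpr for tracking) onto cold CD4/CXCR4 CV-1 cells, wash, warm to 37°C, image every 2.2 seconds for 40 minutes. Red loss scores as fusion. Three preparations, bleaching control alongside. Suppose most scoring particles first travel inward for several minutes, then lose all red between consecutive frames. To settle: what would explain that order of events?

I have two things to explain: minutes of inward travel with the red marker retained, and then its loss within 2.2 seconds. Sustained inward movement suggests a particle carried in an endosome. Sudden loss suggests that a pore has opened and let free mCherry dilute into the cytoplasm.

Could endosomal acid simply be switching off mCherry in an unfused particle? Its pKa is around 4.5, so near-total quenching would need the virus interior to fall below roughly pH 4. Early endosomes are around pH 6 to 6.5, and even lysosomes would leave substantial red signal. Acidification would also produce progressive dimming, whereas this would need a plunge of about two pH units between frames. YFP is much more acid-sensitive, so it would go dark well before mCherry did. I can't make quenching fit an abrupt, selective loss of red.

Could I be losing the particle from focus as it moves inward? That would take both colours together, usually with some blurring first, so a YFP-Vpr spot that remains trackable through the event excludes it. Bleaching of many mCherry molecules would be gradual too, as the control should show.

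I also wonder whether the travel could be along the cell surface, since CV-1 cells are flat and actin flow can carry bound particles towards the centre. That may account for some slow tracks, but fast, stop-and-go runs towards the nucleus would point to microtubule transport of vesicles. The existing movies should let me tell these apart.

My reading is that most scoring particles are endocytosed, trafficked for several minutes while Env completes its receptor-driven rearrangements, and then fuse with the endosomal membrane, releasing mCherry all at once. That order doesn't imply that acid triggers fusion, and it describes content release in these cells without establishing which events would lead to infection.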